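A yeast biologist would naturally take the standard laboratory strain as the normal baseline for a heme sensor. But that strain has a damaged regulator, Hap1, which raises free heme and makes healthy strains look deficient beside it. Familiar stocks can have faults unrelated to the reason for choosing them.

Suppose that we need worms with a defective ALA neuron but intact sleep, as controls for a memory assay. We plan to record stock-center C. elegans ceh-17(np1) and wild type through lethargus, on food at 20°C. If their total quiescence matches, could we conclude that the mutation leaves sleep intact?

As with the yeast, one stock would define what is normal, with its incidental faults built into the definition. Total quiescence corresponds to the sensor reading, and the candidate counterpart of damaged Hap1 is fln-2(ot611), which this stock carries. That allele or another variant masks a quiescence deficit seen after outcrossing, so we would adopt a sleep mutant as a normal sleeper. Since the responsible variant is uncertain, genotyping alone is insufficient.

1. Report only that the tested strain had similar totals.
2. Genotype fln-2 in all strains, including crossing males.
3. Backcross to verified wild type, retaining np1 and removing ot611.
4. Record wild type, stock and outcrossed mutant under matched conditions.
5. Test whether sleep bouts grow with the preceding motion bout. Expect impairment in both mutant backgrounds.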